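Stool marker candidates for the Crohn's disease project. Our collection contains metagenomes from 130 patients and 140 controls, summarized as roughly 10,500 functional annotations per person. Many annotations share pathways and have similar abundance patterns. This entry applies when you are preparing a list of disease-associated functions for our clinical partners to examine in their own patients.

1. Fix ten train/test partitions, so that you can measure agreement between them.
2. Train 20 random forests per partition, varying seed and validation subset, and average `feature_importances_` (Gini). Averaging steadies the ranks. Do not casually substitute SHAP: we require unanimity, and it can shrink or empty the list at comparable accuracy.
3. Keep annotations ranked above the knee, where the descending importance curve falls farthest below its end-to-end line. A fixed count fails because appropriate sizes span roughly ten to a thousand.
4. Refit and trim for at most five rounds. Log median AUC and annotations chosen in ten, at least eight, and any partitions, so near misses remain visible.
5. Start at the best-AUC round, but review its predecessors if few annotations remain. With clear class separation, AUC conceals the loss of informative features.
6. Compare Gini and SHAP selection frequencies on these same partitions, because other groups' findings are mixed.
7. Require good test AUC, close to the full model's, and a list that stabilizes with added partitions. Request independent confirmation, because choosing the round makes our AUC optimistic.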